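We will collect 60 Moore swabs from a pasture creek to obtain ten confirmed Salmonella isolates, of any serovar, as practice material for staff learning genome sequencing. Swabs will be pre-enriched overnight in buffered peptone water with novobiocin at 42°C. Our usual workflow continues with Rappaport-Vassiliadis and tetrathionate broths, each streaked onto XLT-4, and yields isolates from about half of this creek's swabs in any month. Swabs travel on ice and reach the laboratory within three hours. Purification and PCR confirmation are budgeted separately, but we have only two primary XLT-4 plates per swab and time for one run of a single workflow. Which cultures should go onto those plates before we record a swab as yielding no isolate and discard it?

Start with what you need, which is ten isolates from 60 swabs, or one success in six. Your usual workflow succeeds about half the time, so you would expect around 30. Something would have to remove two thirds of that yield before you fell short.

Could that happen between the creek and the bench? Cells can die or be overgrown in transit, but three hours on ice gives little opportunity for either. A poor season is also unlikely, since this creek yields at about the same rate every month.

Next comes the peptone water. Novobiocin at 42°C is a fairly demanding start for injured cells, and some may never recover. However, I take this to be your usual pre-enrichment, so those losses are already counted in your success rate.

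The survivors then enter the two selective broths, where some strains may grow poorly. That might tempt you to spend a plate on the peptone culture directly. But it would probably carry more competing bacteria, and you would give up a productive broth to try it. Losing a sensitive serovar would matter in a diversity survey, whereas your trainees can use whichever ones grow. The two broths also suppress competitors differently, so each partly covers the other's misses.

On XLT-4, strains making little hydrogen sulfide may lack black centres and be discarded unnoticed. Again, your historical yield already allows for that. Lookalike colonies should be caught by PCR, and recovering the same strain twice still provides sequencing practice. Even a wrongly discarded swab costs little, because you are not claiming it was free of Salmonella.

So streak one plate from the Rappaport-Vassiliadis culture and one from the tetrathionate culture for each swab, exactly as usual. If neither gives a confirmed colony after your normal incubation, record no isolate and discard the swab. I am very confident that you will get your ten with plenty to spare.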